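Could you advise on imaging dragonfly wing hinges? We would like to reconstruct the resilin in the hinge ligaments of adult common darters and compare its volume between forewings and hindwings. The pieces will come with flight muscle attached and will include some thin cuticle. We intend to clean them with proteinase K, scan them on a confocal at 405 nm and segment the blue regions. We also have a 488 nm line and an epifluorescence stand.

The main change is to stop defining resilin by blue emission. In adult froghopper and planthopper pleural arches, chitinous cuticle is so blue at 405 nm that this signal serves as the cuticle channel. Similar behaviour in your hinges would inflate the volumes.

Acridine Orange marks the resilin in those arches and is the first thing to try here. Its selectivity in dragonflies and thin cuticle is unproven, as is whether your hinges have the separation problem, so the plan includes a check.

1. Replace proteinase K with hyaluronidase/trypsin, starting at 0.5 mg/ml for five hours at 37°C. Both proteinase K and collagenase digest the resilin of hopper arches.
2. Before adding dye, photograph every hinge under wide-field ultraviolet with a DAPI filter set (excitation 352–402 nm, emission 414–477 nm). This is your reference for where the resilin lies.
3. Incubate overnight in PBS containing 0.01 mg/ml Acridine Orange and 1% Triton X-100. Omit Calcofluor White, and keep one hinge unstained.
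4. Dehydrate all the pieces through ethanol and mount them in methyl salicylate to clear them.
5. Acquire the dye with 488 nm excitation and a 520–580 nm window, and the cuticle with 405 nm excitation and a 410–465 nm window. Use the detector offset to lower the cuticle's contribution to the dye image.
6. Scan the unstained hinge without changing any settings, to see how much background enters the dye channel.
7. Confirm that the stained region is clearly brighter than that background and follows the pattern in the ultraviolet photograph. Look especially at the thin cuticle, and withhold a volume wherever the two disagree.

For hinges that pass, segment resilin from the Acridine Orange stack and treat the blue outside it as cuticle. Multiply the resilin voxel count by the volume of one voxel, and use those values to compare forewings with hindwings.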